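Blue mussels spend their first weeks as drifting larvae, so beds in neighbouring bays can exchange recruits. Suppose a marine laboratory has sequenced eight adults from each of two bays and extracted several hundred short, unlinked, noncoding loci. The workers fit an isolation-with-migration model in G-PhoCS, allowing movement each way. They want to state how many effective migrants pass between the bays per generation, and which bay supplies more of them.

Run the analysis at least three times, with different random seeds, before interpreting any migration rate. Above roughly one effective migrant per generation, G-PhoCS can return different amounts of gene flow from identical data, and the apparent donor can become the recipient.

The probable cause is that such populations are close to a single breeding pool, so their genealogies retain little trace of which way lineages travelled. A chain may settle on one of several competing explanations and still show good mixing and narrow intervals.

Convert each run separately:

Nm(A to B) = M(A to B) × θ(B) / 4

Here M is the mutation-scaled migration rate and θ(B) is the mutation-scaled size of the receiving population. Exchange the labels for the reverse direction.

Next, compare size and direction among runs. If either direction exceeds about 1, distrust both estimates, including the smaller. Either could be exaggerated, and no established correction exists. Never merge chains that disagree.

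Before naming a source bay, simulate sequences with the mussels' population sizes, divergence time and sampling. Include one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10, and analyse each dataset repeatedly with your real settings. Check that one-way flow is assigned correctly and that equal exchange does not come out lopsided. This also tests the threshold, which is approximate and rests on limited evidence.

Tabulate every run. If a single figure is required, the highest Nm may be used, labelled as a maximum because it leans upward. Seek separate support for high exchange, such as near-zero FST or a site-frequency-spectrum model.

Unless replicates and simulations both justify more, report values above 1 as high gene flow, sufficient to limit neutral differentiation, with magnitude and direction unresolved. Where both rates fall below about 1 and runs agree, give directions and credible intervals.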